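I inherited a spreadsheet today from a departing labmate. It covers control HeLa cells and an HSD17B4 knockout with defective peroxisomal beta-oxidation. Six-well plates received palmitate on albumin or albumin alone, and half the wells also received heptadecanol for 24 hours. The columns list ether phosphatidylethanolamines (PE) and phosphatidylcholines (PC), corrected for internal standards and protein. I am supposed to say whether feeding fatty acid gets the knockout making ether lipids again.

Most people would begin by adding up the labeled columns. That would blur my answer, since palmitate can bring mutant ether PE almost back to normal without moving its PC, while pulling control PC well down.

I will instead calculate labeled minus matched unlabeled abundance for PE(O-39:7). Its gain in the palmitate-fed knockout decides rescue, with both fed and unfed controls as benchmarks. PC(O-37:4) gets the same subtraction but stays a separate supporting result. The split has been characterized only narrowly, so I will inspect both classes in this clone.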